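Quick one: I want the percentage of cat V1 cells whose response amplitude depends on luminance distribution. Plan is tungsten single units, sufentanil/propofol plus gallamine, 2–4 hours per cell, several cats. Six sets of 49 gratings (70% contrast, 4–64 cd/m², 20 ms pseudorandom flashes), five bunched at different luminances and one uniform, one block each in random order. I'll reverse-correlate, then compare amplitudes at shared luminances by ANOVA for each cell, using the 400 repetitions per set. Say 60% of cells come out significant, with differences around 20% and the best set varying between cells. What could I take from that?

Reverse correlation gives you the average response to each grating over the period when that set was running, so its amplitude reflects both the luminance distribution and how excitable the cell was then. Over a 2–4 hour recording, V1 responsiveness wanders with anaesthetic depth and cortical state, and small electrode movements can change how many spikes you capture. Shifts of 20% between blocks are quite plausible with no stimulus change at all.

With one block per set, those shifts are inseparable from the effect of the set. The ANOVA treats your 400 repetitions as independent replicates, but they all share their block's state. More repetitions just make it better at detecting that two blocks differed, for whatever reason. Random ordering protects the average across cells from a systematic order effect, but it doesn't rescue the test within each cell, and those tests are what you're counting.

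So you could say that 60% of cells changed amplitude between blocks, but not that 60% depend on luminance distribution. Differences around 20%, with a different best set in each cell, are just what drift alone could produce. Cells with real, varied preferences could look the same, so the true percentage might be anywhere from near zero to most of them.

I'd split each set into, say, five blocks of 80 repetitions and run five rounds, each containing all six sets in a fresh random order. Keep the blocks long enough for adaptation to settle, and discard the start of each. Then estimate one amplitude per block at the shared luminances and test the set effect against the variation among repeated blocks, with round in the model. Comparing repeats of the same set also shows you how large the drift is. Cells whose set differences recur across rounds give you the percentage you want, for little extra recording time.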